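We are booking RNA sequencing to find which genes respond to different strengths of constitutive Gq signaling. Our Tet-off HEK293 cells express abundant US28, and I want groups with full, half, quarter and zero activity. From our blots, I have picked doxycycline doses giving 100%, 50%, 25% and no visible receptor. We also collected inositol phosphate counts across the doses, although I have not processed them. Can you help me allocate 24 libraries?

Process those counts before committing libraries, because your top three groups may signal almost alike. Abundant US28 can behave as though most of it were spare, so half and quarter protein could give roughly 90% and 80% activity. Cells without a visible band may still signal substantially.

Divide the counts by total incorporated label. Using receptor-negative cells as background, calculate S = (treated − background)/(untreated − background). Plot this against the protein fraction, R, quantified with a lysate dilution series, and choose doses by S.

To locate extra doses, use R = SK/(1 + K − S), where K is the relative expression giving half the plateau signal. A provisional K of 0.1 puts half activity near 8% protein and quarter activity near 3%. These figures are thinly supported, especially at low expression, so verify each dose by assay.

Use a US28 knockout of your clone for zero. Then sequence four replicates each of full, three-quarter, half and quarter activity, the knockout, and the knockout with doxycycline.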